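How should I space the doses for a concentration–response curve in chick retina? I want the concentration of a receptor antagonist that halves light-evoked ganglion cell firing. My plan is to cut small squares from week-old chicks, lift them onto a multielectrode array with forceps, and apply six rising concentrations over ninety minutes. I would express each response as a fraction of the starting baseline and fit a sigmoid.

Isolated chick retina can lose its light responses without any drug, because minor injury triggers spreading depression, and bench experience is that corners tend to start it. A wave can suppress a small piece within a minute or two. If that happens at your third dose, the fit will credit the loss to the antagonist, however well you space the concentrations.

So change the preparation first. Cut a piece 2–3 mm across, excluding folds, and round off all its corners. Carry it on a spoon, using forceps only for gentle guidance, and cut away any damage they leave once it is in the chamber. This is a workable way to get hours of responses, although rounding has no demonstrated advantage by itself.

Give the tissue about 30 minutes to attach, perfuse at 37 °C, and establish a steady flash baseline. Look out for an advancing milky front during dosing, and check recovery on washout. Space the six doses logarithmically around your expected midpoint, and fit the curve to recordings that began stable and showed no wave.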